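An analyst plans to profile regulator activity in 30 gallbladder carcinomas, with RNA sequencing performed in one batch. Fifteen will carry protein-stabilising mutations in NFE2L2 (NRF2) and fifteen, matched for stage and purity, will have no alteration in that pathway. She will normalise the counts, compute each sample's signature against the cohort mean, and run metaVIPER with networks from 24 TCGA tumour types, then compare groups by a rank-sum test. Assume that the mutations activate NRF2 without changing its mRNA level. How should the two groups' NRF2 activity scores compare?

VIPER infers a protein's activity from the expression of its target genes, asking whether those it activates are shifted up and those it represses are shifted down in a sample's signature. The regulator's own mRNA need not change. MetaVIPER repeats this across several networks and combines the scores, giving most weight to those with the strongest evidence.

None of the networks comes from gallbladder, which raises the question of whether the borrowed targets are the right ones. That would matter if NRF2 controlled a largely different set of genes in this tissue. However, its core antioxidant and detoxification programme, including NQO1, GCLC, GCLM, TXNRD1 and the AKR1C genes, is widely shared among epithelia. The TCGA collection also includes cancers in which NRF2 is often activated, such as lung and head and neck squamous carcinomas. Poorly matched networks tend to give weak scores that contribute little, and the same networks are applied to both groups, so borrowing may blunt the difference somewhat but should not erase or reverse it.

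The fifteen mutant tumours should therefore have clearly higher NRF2 activity scores, and the rank-sum test should be significant despite similar NFE2L2 mRNA levels. Because each signature is measured against the mean of a cohort that is half mutant, the mutants should mostly score positive and the unaltered tumours mostly negative, with perhaps a little overlap. Those negative scores simply mean activity below the cohort average.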